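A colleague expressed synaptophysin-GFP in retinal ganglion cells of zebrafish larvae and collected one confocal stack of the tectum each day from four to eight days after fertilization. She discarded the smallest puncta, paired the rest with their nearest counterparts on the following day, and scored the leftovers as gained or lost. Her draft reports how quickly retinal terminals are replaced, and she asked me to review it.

These replacement rates are probably too high, especially in the youngest larvae. Developing puncta, even large ones, move, split and merge within minutes, and one relocation scores as both a loss and a gain. Recount all sizes in the same volume with fixed settings, and report net density change, 100 × (D₂ − D₁)/D₁, where D is count/volume. Follow individuals only in movies, taking stacks every 30 seconds for up to 30 minutes. The evidence is limited and comes from mice, so use those movies to check mobility in fish.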